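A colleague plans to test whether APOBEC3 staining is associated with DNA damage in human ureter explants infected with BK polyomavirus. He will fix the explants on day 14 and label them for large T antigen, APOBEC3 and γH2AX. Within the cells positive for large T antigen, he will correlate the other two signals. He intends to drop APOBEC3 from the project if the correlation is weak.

A weak correlation here would say little, because day 14 tissue has almost no detectable APOBEC3 to correlate, despite extensive viral protein. The staining is widespread by day 21, around infected cells undergoing extrusion, and most of it is in antigen-negative neighbours that he would exclude.

He should fix at about day 21, locate the extrusion sites, and measure both markers in infected cells, adjacent antigen-negative cells and mock tissue, analysing each group separately. I recommend keeping APOBEC3 in the project and running that comparison.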